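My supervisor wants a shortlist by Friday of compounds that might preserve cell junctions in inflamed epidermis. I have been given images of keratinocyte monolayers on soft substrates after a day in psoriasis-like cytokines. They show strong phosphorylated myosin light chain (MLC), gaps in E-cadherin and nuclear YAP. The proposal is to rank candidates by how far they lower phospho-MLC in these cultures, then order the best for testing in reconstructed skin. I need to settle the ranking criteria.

These bright images come from cells pulling on matrix through stress fibers, as they do even on soft substrates. Suprabasal cells hold on to each other instead, which may explain why the same cytokines can reduce phospho-MLC in stratified tissue within a day. Our ranking could reward suppressing something already depleted. Junction damage and nuclear YAP should carry over, but neither demonstrates excess myosin phosphorylation.

Since the reversal is only lightly supported, I will check it first. I need both phospho-MLC forms in tissue and parallel monolayers at 24 hours, expressed as background-subtracted treated/control ratios, with IL-8 confirming stimulation.

Then I will rank compounds in tissue by preservation of E-cadherin and β-catenin through 48 hours, scoring nuclear/cytoplasmic YAP and phospho-MLC separately. Each compound also needs a cytokine-free arm, because blebbistatin and Y-27632 themselves disrupt junctions and increase nuclear YAP in monolayers.

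I will include the ROCK2 inhibitor KD025 at 20 μM, allowing for possible off-target effects. It can protect junctions without appreciably changing diphosphorylated MLC in inflamed tissue, so selecting on phosphorylation might miss it.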